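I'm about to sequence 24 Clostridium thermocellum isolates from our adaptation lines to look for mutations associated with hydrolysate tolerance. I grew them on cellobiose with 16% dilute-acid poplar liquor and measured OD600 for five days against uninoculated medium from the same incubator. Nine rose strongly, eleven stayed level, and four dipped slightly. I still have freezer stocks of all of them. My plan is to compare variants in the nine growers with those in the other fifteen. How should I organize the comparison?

Establish the phenotypes of those fifteen first, because growers placed in the negative group could make you discard real tolerance mutations. Wild-type and tolerant cells can both remove enough color from poplar liquor to read below your blank. Your strong rises indicate growth, but the other traces remain unresolved.

Regrow all 24 in replicate, with the parent and hydrolysate-free controls. At inoculation and daily afterward, measure each suspension against water, pellet the cells, and immediately measure the clear supernatant using the same dilution and cuvette path. Suspension minus supernatant gives cell OD. Never share a supernatant blank between isolates, since they may remove different amounts of color. Put sterile medium through the same procedure to reveal precipitates.

Count an isolate as growing when its cell OD increases beyond replicate variation. This correction rests on optical reasoning and has little direct validation, so check weak and flat isolates by washed-pellet protein.

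Then compare variants among strong growers, modest growers and isolates without detectable growth in five days, allowing for shared ancestry within lines.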